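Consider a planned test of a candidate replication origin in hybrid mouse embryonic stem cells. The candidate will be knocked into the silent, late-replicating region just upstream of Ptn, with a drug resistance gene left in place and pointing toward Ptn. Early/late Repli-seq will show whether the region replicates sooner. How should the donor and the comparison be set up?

A retained marker is an active gene, and its promoter matters. Here, a short cassette driven by mouse PGK or CAG can bring replication forward, making an inert candidate look effective against parental cells. With human PGK, that cassette produces no detectable advance, although human PGK does advance timing when driving the long Ptn gene.

Use a short human PGK marker ending in a polyA signal. Check two independent cassette-only clones against parental cells, and accept the candidate as active only if it advances timing beyond those controls.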